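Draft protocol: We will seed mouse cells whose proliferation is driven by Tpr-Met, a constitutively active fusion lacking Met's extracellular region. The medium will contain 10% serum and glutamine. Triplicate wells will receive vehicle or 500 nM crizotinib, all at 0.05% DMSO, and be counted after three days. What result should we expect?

Comments: Solvent toxicity cannot explain a difference, since DMSO is matched throughout.

More interestingly, a signaling protein is being tested without its natural trigger, which can leave an inhibitor nothing to suppress. Drugs that prevent stress granules likewise hide that ability in unstressed cells, which have almost none. Even Met-amplified cells can stall without the ligand HGF and so seem resistant, although results vary between laboratories and such lines need individual checks.

That error requires a receptor that is waiting for ligand. HGF binds Met's extracellular region, which this fusion lacks, and the kinase is already active. Expect growing controls and clear inhibition.

1. Seed in the stated medium without added HGF, and take a starting count.
2. Treat for three days as drafted.
3. Compare doublings, calculated as log2(final count/starting count).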